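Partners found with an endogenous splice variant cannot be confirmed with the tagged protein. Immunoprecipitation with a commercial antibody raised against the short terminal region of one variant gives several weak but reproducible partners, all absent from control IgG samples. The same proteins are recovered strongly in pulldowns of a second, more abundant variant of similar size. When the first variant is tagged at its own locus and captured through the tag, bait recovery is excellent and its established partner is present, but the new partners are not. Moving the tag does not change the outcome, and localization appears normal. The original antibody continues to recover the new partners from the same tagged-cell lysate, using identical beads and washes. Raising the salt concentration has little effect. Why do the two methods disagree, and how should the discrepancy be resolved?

The commercial antibody most likely also captures a little of the second, more abundant variant, and the new partners belong to that one. A short terminal immunogen can share enough sequence to cross-react, and the similar sizes would hide the extra protein on a blot. IgG controls cannot reveal this, and salt resistance fits a real complex on the wrong bait. Tag interference is unlikely, since both tag positions agree and the established partner is retained.

The quickest test uses your tagged lysate. Deplete the first variant with two or three rounds of anti-tag resin, confirm that it is gone, including any untagged copy, and then IP the remainder with the commercial antibody. Run a mock depletion alongside. If the partners still come down undiminished, they do not need the first variant. Also probe the commercial antibody's eluate with an antibody specific for the second variant, or look for its unique peptides by mass spectrometry. Load generously, because a small amount could explain these weak signals.

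For proof, remove each variant separately, using siRNA against unique sequence or an exon-specific deletion, and check that the other's level holds. I would expect the partners to survive loss of the first variant and disappear with loss of the second. Expressing each variant alone in a null background will confirm cross-reactivity, provided you test by IP, since specificity on a blot does not guarantee specificity in solution.

If the partners survive both losses, the antibody probably binds one of them directly, or another protein in their complex, and mass spectrometry of an IP from cells lacking both variants should identify candidates. Only if they depend on the first variant would I pursue a labile complex, using an independent antibody or mild crosslinking before tag capture.

Peptide competition will not settle this, because the peptide blocks cross-reactive binding too. For now, trust the tagged result and do not assign these partners to the first variant.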